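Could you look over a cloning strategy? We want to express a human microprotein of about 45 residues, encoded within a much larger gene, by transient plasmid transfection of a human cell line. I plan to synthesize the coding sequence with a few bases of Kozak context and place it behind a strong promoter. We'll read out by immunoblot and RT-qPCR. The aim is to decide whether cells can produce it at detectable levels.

I would make a longer insert your lead construct, one that retains the ORF's natural upstream sequence. A strong promoter and a Kozak context don't guarantee protein. The SEP53BP1 small ORF, alone in pcDNA3, is well transcribed in transiently transfected HEK293T cells, but its product is undetectable. Adding about 400 nucleotides of its native leader makes the protein appear, even though this introduces upstream AUGs. How far that extends to other ORFs remains open, so the plan includes a test for yours.

1. Copy the complete leader from a transcript that contains your ORF, right up to the microprotein's start. Resist trimming it or using a generic spacer. With SEP53BP1, successive 5′ deletions give less and less protein, and an unrelated leader offers no gain.

2. Replace all the leader's AUGs with GCG. The SEP53BP1 rescue needs no upstream translation, and the mutated leader outperforms the intact one.

3. Build your proposed short insert as the comparator. Match the two plasmids from the start codon through the polyadenylation signal, since a changed 3′ end can alter yield independently.

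4. Put both into your cell line, with empty vector in a third well, using your intended transfection method. Don't rank them by RNA delivery or in lysate. For SEP53BP1, the first narrows the leader's advantage and the second reverses it.

5. Run the immunoblot and RT-qPCR on every sample. Plentiful RNA with no band from the short insert is insufficient grounds for rejecting the candidate.

6. Establish the identity of any band with a mutant lacking the microprotein's start codon.

Should the short insert give a strong band, it is fine to continue with it. For now, order the full AUG-free native-leader version as your primary plasmid.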